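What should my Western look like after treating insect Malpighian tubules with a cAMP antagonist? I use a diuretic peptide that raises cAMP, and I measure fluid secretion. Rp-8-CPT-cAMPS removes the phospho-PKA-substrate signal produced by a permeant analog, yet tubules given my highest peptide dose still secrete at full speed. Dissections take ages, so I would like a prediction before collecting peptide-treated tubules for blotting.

Most people would start from the secretion rate and predict untouched bands. That assumes secretion and bulk phosphorylation have equal spare capacity. Secretion might run flat out on a small share of the available PKA activity, while a lysate also includes all the pools that are easier to inhibit.

Plan for an intermediate lane, below peptide alone but above unstimulated tissue. Complete loss is also a poor first guess, since locally abundant cAMP may outcompete an antagonist that fully blocks an analog.

Collect enough tubules to resolve a partial decrease. Run unstimulated, peptide and analog groups, each with and without inhibitor, adjusting the analog to match the peptide's phosphorylation. After correcting for loading and subtracting basal signal, compute 1 − inhibited/control.

Also titrate the peptide for both phosphorylation and secretion. If secretion plateaus first, it has more reserve. Repeat the secretion curve with inhibitor, since it may need severalfold more peptide while reaching the same maximum.

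These expectations come from limited work in mammalian cells. If your two curves coincide, the readouts may track each other closely.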